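Repression models are built to predict how far a bacterial gene can be turned down. For T7 promoters they often promise too much, because expression continues however much repressor is added. More generally, applying a shutoff in full does not establish that activity has reached zero.

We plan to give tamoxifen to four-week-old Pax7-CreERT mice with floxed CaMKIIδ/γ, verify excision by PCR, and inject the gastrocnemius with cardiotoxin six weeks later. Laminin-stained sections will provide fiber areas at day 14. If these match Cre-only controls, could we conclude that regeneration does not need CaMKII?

Complete excision, like saturating repressor, shows only that the shutoff was applied. The residue here is old protein, so it needs clearing even after synthesis stops. Preliminary evidence indicates that quiescent satellite cells can retain CaMKII for at least three months. Matching fibers after a six-week wait would therefore be inconclusive.

1. Dose all genotypes with tamoxifen on six successive days, then weekly until week 8.
2. Give a first cardiotoxin injury, which should dilute the kinase as cells divide, and allow eight weeks of regeneration.
3. Verify protein loss by blotting myoblasts from a separate injured cohort against controls.
4. Reinjure the same muscle in six to eight mice per group, and judge the requirement from whole-section fiber areas 14 days later.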